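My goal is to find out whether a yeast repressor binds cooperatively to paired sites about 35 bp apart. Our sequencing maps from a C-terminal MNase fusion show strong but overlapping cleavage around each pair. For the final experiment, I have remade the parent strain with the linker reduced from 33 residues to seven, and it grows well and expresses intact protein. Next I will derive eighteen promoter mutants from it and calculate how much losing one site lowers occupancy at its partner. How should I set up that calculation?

Hold off on the mutants, because the calculation needs a parent that cuts. Growth and intact protein do not establish that. Trimming a linker may leave the pattern unchanged, or may abolish cleavage, plausibly because the terminus sits too far from DNA. Only a few factors have been examined, so compare both parents on a calcium time-course gel. Unless the short version also proves better at isolated sites, derive everything from the 33-residue strain. To shift the overlapping cuts, try tagging the N-terminus.

Then estimate the dependence as follows.

1. Pick one digestion time between 10 and 60 seconds, using signal over background at known sites.
2. Scale fragment-end counts by genome size divided by mapped fragments, and subtract identically scaled free MNase counts.
3. Average around strong, isolated, co-oriented motifs to obtain the single-site profile.
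4. Fit each pair as two positioned copies of that profile, checking assignments against the single mutants.
5. Divide each site's amplitude in its partner's mutant by its wild-type amplitude.

Ratios reproducibly below one support cooperativity, although a neighbour can also alter access for the nuclease.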